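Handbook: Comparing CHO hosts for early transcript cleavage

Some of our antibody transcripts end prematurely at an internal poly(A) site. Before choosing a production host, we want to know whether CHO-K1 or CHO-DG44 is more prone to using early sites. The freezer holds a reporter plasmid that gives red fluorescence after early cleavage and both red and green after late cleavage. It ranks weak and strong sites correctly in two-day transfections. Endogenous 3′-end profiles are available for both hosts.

1. Integrate the reporter using piggyBac. Transient assays can conceal host differences even when they rank sites correctly, and integration can reveal them.
2. Establish three independent pools per host to average out insertion effects.
3. Select for roughly two weeks so that leftover plasmid stops contributing.
4. Score red cells by median log2(red/green), subtracting each host's value for an integrated control without the early site to remove translation effects. Higher scores indicate more early cleavage.
5. Confirm the ranking against the endogenous profiles, because support for this approach is still thin.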